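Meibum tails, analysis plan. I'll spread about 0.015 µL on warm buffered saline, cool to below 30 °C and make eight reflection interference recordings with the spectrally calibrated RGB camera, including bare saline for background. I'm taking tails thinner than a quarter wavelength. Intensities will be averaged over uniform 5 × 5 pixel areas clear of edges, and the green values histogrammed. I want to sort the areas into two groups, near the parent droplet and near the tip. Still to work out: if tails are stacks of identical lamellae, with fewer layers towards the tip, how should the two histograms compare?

The signal comes from interference between reflections at the air–lipid and lipid–saline surfaces. Meibum has a higher refractive index than saline, so brightness rises steadily from the bare saline level until the film reaches a quarter wavelength, roughly 90 nm in lipid for green light. Within my chosen range, brighter always means thicker.

If the lamellae are identical, thickness can only be a whole multiple of one layer. Uniform areas clear of edges should then give a limited set of intensities, each broadened by noise. Normalised to bare saline, a given layer count has the same brightness wherever it lies along the tail. The levels won't be evenly spaced, because the response is roughly sine-squared: they crowd together for the first few layers, spread out in the middle and crowd again near the quarter wavelength.

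Could using green alone create the steps? For that, the channel's response to thickness would need plateaus or reversals, and over this range it is smooth and rising. It can't turn a continuous spread of thicknesses into a series of separate peaks. Red or blue would give different spacings for the same layer counts, and both groups are measured in the same calibrated channel anyway. Green is fine.

The two histograms should therefore show peaks at the same intensity positions wherever they share a layer count, but with different heights. Areas near the droplet will mostly fill the brighter, many-layer peaks, and areas near the tip the dimmer, few-layer peaks, the lowest of which may merge near the saline background. Some peaks may be absent from one group. The tip's mean will be lower because its counts move to lower peaks, while the peaks themselves stay in place.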